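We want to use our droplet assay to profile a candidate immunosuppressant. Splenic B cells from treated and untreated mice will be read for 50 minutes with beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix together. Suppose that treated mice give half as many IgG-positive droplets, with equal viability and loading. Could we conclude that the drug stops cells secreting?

Not from that alone. Your detector is exposed both to the cells under comparison and to a second assay's reagents. Wherever that pairing can destroy a label, a treatment may change detectability instead of output.

Many B cells wipe out Alexa Fluor 647 when lactate mix is present, probably by oxidation, and how many depends on their immune history. Your drug's influence is unknown, but more fading could mimic suppression.

Run both groups with and without the mix, and score whole-droplet signal loss before calling positives. Flag losses exceeding the median plus three standard deviations of occupied, mix-free droplets, and report each group's flagged fraction as unmeasurable. Merely deleting those droplets leaves a sample skewed toward low lactate. Claim fewer secretors only if the reduction also appears without the mix.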